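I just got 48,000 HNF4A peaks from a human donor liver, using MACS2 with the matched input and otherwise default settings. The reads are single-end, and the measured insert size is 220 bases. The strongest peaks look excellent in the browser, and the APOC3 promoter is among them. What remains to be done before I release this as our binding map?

Check how many peaks depend on the input. An uneven input can lower MACS2's background estimate and inflate counts severalfold while the best peaks still look excellent.

Rerun with and without `-c`, setting `--nomodel --extsize 220 -q 0.05`, and remove blacklisted regions. For the input-dependent peaks alone, assess summit height against flanking coverage and HNF4A motif frequency against matched random regions. If they hold up, retain the input. If they are mostly flat and motif-poor, release the no-control set after removing obvious input pileups. Evidence here is limited, so report both counts.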